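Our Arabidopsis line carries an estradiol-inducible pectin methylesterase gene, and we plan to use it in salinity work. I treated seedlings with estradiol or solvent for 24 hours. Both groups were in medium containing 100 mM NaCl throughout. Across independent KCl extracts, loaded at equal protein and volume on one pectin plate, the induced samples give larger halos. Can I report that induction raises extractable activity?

Yes, you can. A shared plate misleads when a treatment acts through the ions around the enzyme, as salt appears to, because extraction erases that difference. Your groups had the same salt exposure. They differ in an inducer that changes how much enzyme is made, and extra enzyme carries through into the extract.

Go ahead with the ordinary analysis. Measure halo areas, confirm that boiled extract gives no halo, and compare induced with solvent-treated samples, counting each independent extract as one replicate. Report the result as extractable activity per microgram of protein.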